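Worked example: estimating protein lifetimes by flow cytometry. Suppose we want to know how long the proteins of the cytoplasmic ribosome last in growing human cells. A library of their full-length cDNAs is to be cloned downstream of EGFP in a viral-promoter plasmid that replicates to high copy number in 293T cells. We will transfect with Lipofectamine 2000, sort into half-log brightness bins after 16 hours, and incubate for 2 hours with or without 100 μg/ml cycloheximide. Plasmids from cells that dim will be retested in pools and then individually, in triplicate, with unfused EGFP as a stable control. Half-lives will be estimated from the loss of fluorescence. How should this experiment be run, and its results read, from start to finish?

The first comparison is between supply and assembly. A growing human cell holds roughly five to ten million ribosomes and makes about that many per day, with assembly limited by rRNA production. Endogenous ribosomal proteins are already made in some excess. A replicating plasmid with a strong viral promoter can add millions to tens of millions of copies of one protein daily, without adding rRNA or partners. The tagged copies must also compete with the native protein, and EGFP may hinder incorporation. Much of the fusion, especially in bright cells, will therefore remain unassembled.

The two pools have very different lifetimes. Unassembled ribosomal proteins are generally cleared by the proteasome within minutes to hours, whereas assembled ones mostly last for days. With an illustrative five-day half-life, a two-hour chase removes about 1% of the signal. A half-log shift requires a 68% loss, corresponding to a half-life of about 1.2 hours. Even allowing for cells near bin boundaries, the screen can select only rapidly degraded material.

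Continued EGFP maturation during the chase could hide some decay, but correcting for it would not bridge that gap. Unfused EGFP will look stable and the retests will reproduce, because neither checks assembly. Extending cycloheximide treatment to days would stop growth and kill cells.

As planned, many clones will probably dim with apparent half-lives of hours or less, reflecting disposal of surplus fusion protein. Those that stay bright could be assembled, aggregated, cleaved or overwhelming degradation. Neither result gives lifetimes in the ribosome. Instead, label untransfected, growing cells with heavy amino acids, sample over roughly three to five days, purify cytoplasmic ribosomes through sucrose, and follow each protein's old fraction by mass spectrometry. Subtract the measured growth rate from the fitted loss rate, then divide ln 2 by the remainder to obtain the half-life, reporting a lower bound where loss is indistinguishable from dilution.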